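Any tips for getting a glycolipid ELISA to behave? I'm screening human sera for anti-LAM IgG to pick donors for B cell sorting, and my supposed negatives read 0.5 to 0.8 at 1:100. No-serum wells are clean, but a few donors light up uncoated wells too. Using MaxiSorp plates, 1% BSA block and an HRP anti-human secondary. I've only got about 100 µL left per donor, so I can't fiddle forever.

You probably have both nonspecific serum binding and real antibody, since BCG and environmental mycobacteria leave many "negatives" with anti-LAM IgG.

1. Optimize on two sticky sera, a negative and a positive. Compare BSA with 1% casein as both block and diluent, since some people have anti-BSA antibodies.
2. Try 1:200, 1:800 and 1:3200, preincubating sera in diluent for 30 minutes. About 5 µL per donor covers duplicates in one buffer.
3. Subtract each donor's uncoated, blocked wells. If signal remains and soluble LAM competes it away, it's real.
4. Wash five times, checking your positive with and without 0.05% Tween, which can strip glycolipids.

Then screen everyone once and pick the highest corrected titers. If background persists, try PolySorp plates, or simply pass over the sticky donors.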